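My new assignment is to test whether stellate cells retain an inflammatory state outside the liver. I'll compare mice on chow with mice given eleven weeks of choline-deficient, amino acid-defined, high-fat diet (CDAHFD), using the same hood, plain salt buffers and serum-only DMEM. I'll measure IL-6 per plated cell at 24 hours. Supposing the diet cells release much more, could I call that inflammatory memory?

Identical handling equalises only what I introduce. Whatever comes in with the specimen still differs between groups, and if disease lets microbes into tissue, contamination will track the treatment and pass for its effect.

CDAHFD preparations can indeed carry bacteria consistently when chow preparations don't, probably from the gut by way of the liver. Bacteria growing overnight could raise IL-6 before any cloudiness shows. I'd then be calling a fresh response a memory.

The cells differ as well. These fibrotic livers yield delicate, green-autofluorescent cells packed with droplets. They look stellate by desmin staining but have some macrophage features, so I need CD45 and F4/80 alongside desmin before assigning the cytokine to them.

High IL-6 alone therefore wouldn't establish memory. Both groups need antibiotics in each buffer from digestion onward: 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. I'll keep antibiotics in the medium too. Since that guarantees neither sterility nor freedom from bacterial products, I'll also save liver for 16S qPCR and inspect spare wells daily beside a buffer-only control.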